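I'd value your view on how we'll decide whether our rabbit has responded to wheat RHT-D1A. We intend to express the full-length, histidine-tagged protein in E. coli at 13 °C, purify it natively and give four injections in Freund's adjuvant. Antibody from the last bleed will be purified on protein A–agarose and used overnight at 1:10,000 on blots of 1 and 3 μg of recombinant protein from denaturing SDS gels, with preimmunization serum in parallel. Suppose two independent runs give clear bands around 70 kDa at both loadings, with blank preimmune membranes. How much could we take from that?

Because the same preparation serves as immunogen and blot target, anything carried along with RHT-D1A could both raise antibodies and be detected by them. The most relevant passenger is E. coli DnaK, which can stay bound to partly disordered proteins through native purification and runs at about 70 kDa, close to your protein. If you use complete Freund's adjuvant, its mycobacterial Hsp70 could encourage cross-reacting antibodies too, and preimmune serum would not reveal either effect. A few percent contamination would put tens of nanograms in a lane, enough to contribute a band. For your conclusion to be wrong, though, the rabbit would have to respond to that contaminant while essentially ignoring the much more abundant foreign plant protein over four injections. That is unlikely if your preparation is predominantly RHT-D1A.

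The histidine tag is also shared between immunogen and target, but it is one small, usually weak epitope beside some 600 residues. It could add signal, but is very unlikely to account for all of it.

The remaining handling gives little cause for concern. Expression at 13 °C favours soluble protein, protein A recovers rabbit IgG well, and although SDS destroys conformational epitopes, a polyclonal response normally includes plenty of linear ones. Overnight incubation with microgram loadings is a forgiving test, but the blank preimmune membranes argue against mere stickiness or secondary antibody binding, assuming roughly comparable IgG concentrations.

I would take the result as good evidence that your rabbit has responded and that the purified IgG recognizes denatured recombinant RHT-D1A at 1:10,000. It would not yet establish sensitivity to endogenous amounts, recognition of the folded protein, or discrimination from RHT-A1 and RHT-B1, with which cross-reaction is likely. Before moving to wheat extracts, I would run a dilution series down to nanogram loadings beside empty-vector lysate and an unrelated tagged protein, which would also show any DnaK or tag contribution.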